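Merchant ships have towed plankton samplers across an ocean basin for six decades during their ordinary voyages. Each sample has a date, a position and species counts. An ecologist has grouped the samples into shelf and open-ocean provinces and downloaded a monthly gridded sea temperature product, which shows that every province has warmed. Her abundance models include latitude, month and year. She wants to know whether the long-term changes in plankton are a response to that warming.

**Question 1. Can she assume that the sampled waters warmed too?**

No. Ships change routes, and temperature differences across a province dwarf warming of 0.01–0.02°C per year. A gradual move east or west into colder water survives adjustment for latitude and month, and the bias can match or exceed the whole signal. For long plankton recorder series in the North Atlantic Drift or Atlantic sub-Arctic, she should expect a flat or negative slope. Shelf samples are more likely to track their provinces, although the evidence is narrow and each province needs checking.

**Question 2. How should she check?**

She should build two datasets from her temperature product. One holds the sampled cells and months, binned and weighted like the plankton data. The other holds all cells and months in the province. If much of it is icebound or remote from the routes, she should narrow both the region and her claims. She then fits this model to each dataset:

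temperature = month effect + a × centered latitude + b × year + error

The decisive comparison is between the two estimates of b, with their intervals. She should compare monthly means separately, because consistently cold samples can have the right trend, while samples with the right seasonal cycle can have the wrong one.

**Question 3. What should she do if the slopes disagree?**

She can split each sampled temperature into its fixed cell-and-month climatology and the remaining anomaly, then refit both. Any climatology trend comes entirely from sampling, while the anomaly trend estimates local warming. She should also plot longitude against year, even if abundance shows no longitudinal pattern, and refit on consistently sampled cells. These are suggested diagnostics, since route drift is a plausible but unproven cause.

If disagreement remains, she should report plankton trends for the sampled locations and withhold attribution to regional warming pending further evidence. The ships may have begun sampling different communities.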